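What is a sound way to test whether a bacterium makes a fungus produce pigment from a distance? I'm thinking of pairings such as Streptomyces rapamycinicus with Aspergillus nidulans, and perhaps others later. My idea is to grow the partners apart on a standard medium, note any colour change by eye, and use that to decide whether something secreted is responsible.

Choose the agar first, because a standard medium may hide the response. S. rapamycinicus turns A. nidulans yellow without touching it. That is easy to see in sparse mycelium on nutrient-free agar and apparently much harder in thick growth on minimal agar, for reasons still unsettled.

For that pair, add only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre to the agar. Let the fungus grow from a 15 mm plug of Aspergillus minimal agar and the bacterium from an M79 plug opposite. Allow seven days at 30°C, alongside a plate carrying the fungus alone. To exclude hidden contact, enclose the bacterium in dialysis tubing, expecting weaker colour. If nothing colours, compare concentrated bacterial extract with a medium-only extract before ruling out diffusion.

The benefit isn't established for other fungi or inducers. For each new pairing, run replicate plug plates beside your standard medium, both with fungus-only controls. Switch if only the plug plates show induction, and keep the standard medium if it shows induction clearly.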